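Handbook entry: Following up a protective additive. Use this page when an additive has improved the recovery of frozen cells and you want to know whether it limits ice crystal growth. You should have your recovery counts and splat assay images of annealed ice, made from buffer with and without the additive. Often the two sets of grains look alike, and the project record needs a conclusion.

These images come from cell-free drops, yet cells can make an apparently inactive additive inhibit recrystallization.

1. Repeat both samples alongside additive plus cells, because that is what you freeze.
2. Include cells in buffer at the same working density, because cells might obstruct ice themselves.
3. Divide grain size with additive by grain size without it for each pair, using three independent replicates to gauge scatter.
4. Report cell-dependent inhibition if the ratio with cells falls clearly below both one and the cell-free ratio.

Evidence for this effect is narrow, so check each system.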